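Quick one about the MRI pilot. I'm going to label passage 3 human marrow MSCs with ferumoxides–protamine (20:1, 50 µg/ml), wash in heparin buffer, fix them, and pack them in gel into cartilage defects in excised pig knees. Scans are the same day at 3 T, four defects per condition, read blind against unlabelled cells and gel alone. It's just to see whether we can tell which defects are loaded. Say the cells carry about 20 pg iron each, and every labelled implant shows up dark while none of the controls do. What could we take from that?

I'll follow the iron from the labelling medium onwards. Some enters endosomes, some sticks to cell surfaces, and the rest stays in the medium or on the plastic. The heparin wash removes much of the external material, and fixation leaves the internalised particles in place. A little could carry over or leak into the gel, but it would still be in a defect that received labelled cells. With same-day scanning and no circulation, there is no realistic route for clearance or transfer to host macrophages.

Some cells will be left in the tube or pipette, so I ask whether enough iron arrives. As a rough example, 100,000 cells at 20 pg each in 100 µl give 20 µg/ml, which should darken a T2*-weighted image clearly at 3 T. Packed cells would give far more. Trapped air or bone debris could also look dark, but the controls go through the same preparation, and it would be a large coincidence for those to affect all four labelled implants and none of the eight controls.

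I also wonder whether that much iron could impair cartilage formation. It might in living cells, and that would matter in a repair study. These cells are fixed, though, and nothing in this pilot depends on their differentiating or making matrix, so it cannot alter the result.

I would take the result at face value: at this iron load and cell density, 3 T MRI distinguishes defects containing labelled cells from those containing unlabelled cells or gel alone in excised pig knees. The darkness is attributable to the label, and the pilot has met its aim. Four defects per condition establishes feasibility, while the detection limit, cell counting and performance in a living joint remain questions for later experiments.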